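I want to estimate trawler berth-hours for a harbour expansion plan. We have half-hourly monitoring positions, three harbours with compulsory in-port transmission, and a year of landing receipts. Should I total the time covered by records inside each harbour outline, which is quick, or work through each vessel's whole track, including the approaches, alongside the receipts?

The quick method counts only what shows itself directly, which undercounts whenever real cases can be invisible. Think of culture wells scored as empty although they contain productive clones too small to see. Your empty-looking wells are berths holding silent vessels, so you would underestimate demand.

Use whole tracks. Compulsion doesn't prevent silence: around one trip in eight can lack a harbour record at one end, and flagging gaps assigns no hours. For a boat last seen inbound and next seen outbound, subtract from the gap the steaming time to the dock and back out. Enough spare time indicates a call, and estimates its length. Tune distance, speed and gap limits for each harbour, and corroborate those calls with your receipts.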